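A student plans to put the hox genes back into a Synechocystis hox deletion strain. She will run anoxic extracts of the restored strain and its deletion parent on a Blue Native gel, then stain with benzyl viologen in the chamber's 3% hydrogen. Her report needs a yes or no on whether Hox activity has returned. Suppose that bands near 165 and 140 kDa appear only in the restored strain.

Bands arise where hydrogenase uses hydrogen to reduce the dye to its colored form.

**When can this stain mislead?** It misleads when a conclusion rests on a form being absent. Chamber staining with benzyl viologen misses a major Hox form near 210 kDa that pure hydrogen reveals.

**Does that affect her report?** No. She asks only whether activity has returned, and an unseen form cannot undo visible bands.

**What should she conclude?** Bands that the deletion parent lacks are real Hox activity. She should stain in the chamber as planned and, given those bands, answer yes.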